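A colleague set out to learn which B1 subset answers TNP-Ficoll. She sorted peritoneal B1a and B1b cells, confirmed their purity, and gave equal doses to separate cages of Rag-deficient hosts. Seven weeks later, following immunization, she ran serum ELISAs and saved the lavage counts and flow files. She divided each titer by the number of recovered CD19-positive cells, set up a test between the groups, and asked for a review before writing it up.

A quick conclusion from this test could give B1a cells credit for antibody made by CD5-negative cells. Even after a clean sort, B1a hosts may carry both subsets within weeks, whereas B1b hosts generally remain B1b. The groups can then respond alike despite a true subset difference. A CD19 denominator cannot repair this, because it treats all B cells as interchangeable.

She should reopen the flow files, define B1 cells without CD5, and then divide them at a CD5 boundary set from controls. For every host, each subset's share of live events times the live lavage count gives its absolute number.

Those numbers should be plotted by group first. The case for drift rests on little data and is not consistent across labs, so she must see whether it happened here. Stable phenotypes would leave her group comparison interpretable.

Next, she should graph undivided anti-TNP IgM against B1a number and against B1b number, calculating Spearman correlations and examining each group. Titers that rise with B1b number in both groups implicate CD5-negative cells, unless total B1 number predicts them equally well.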